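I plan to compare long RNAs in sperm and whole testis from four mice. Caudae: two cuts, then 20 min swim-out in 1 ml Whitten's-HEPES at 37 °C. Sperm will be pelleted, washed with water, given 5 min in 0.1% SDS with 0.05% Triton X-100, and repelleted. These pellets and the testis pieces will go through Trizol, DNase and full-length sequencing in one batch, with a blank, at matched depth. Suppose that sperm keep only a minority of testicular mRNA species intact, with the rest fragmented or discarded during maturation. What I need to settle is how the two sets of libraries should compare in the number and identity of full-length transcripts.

A sperm holds roughly a hundredth or less of the RNA in a somatic cell, so I should consider whether epididymal RNA could fill out the sperm libraries. For that to erase the difference, appreciable numbers of cells, or their intact transcripts, would have to reach the Trizol. Two cuts and a swim-out release little tissue to begin with. Water then bursts somatic cells, and SDS with Triton dissolves the survivors and strips membranes, vesicles and loosely attached RNA. The resistant sperm heads pellet, leaving that material in the supernatant. Traces may remain, but they are unlikely to rebuild anything approaching the diversity of a testis.

Whole testis contains every stage of germ cell development plus somatic cells, so its range of intact mRNAs will be very broad. If sperm keep only a minority intact, their full-length reads will fall repeatedly on that smaller set, while fragments will fail to span annotated transcripts from end to end. Matched depth and a single batch make the counts comparable, and the blank will reveal reagent background.

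In all four mice, the sperm libraries should therefore contain substantially fewer distinct full-length transcripts, with discovery levelling off sooner as reads accumulate. Their identities should be largely a subset of those in testis, probably weighted towards spermatid transcripts. A few may appear only in sperm, for example because they were too rare to be sampled in whole testis.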